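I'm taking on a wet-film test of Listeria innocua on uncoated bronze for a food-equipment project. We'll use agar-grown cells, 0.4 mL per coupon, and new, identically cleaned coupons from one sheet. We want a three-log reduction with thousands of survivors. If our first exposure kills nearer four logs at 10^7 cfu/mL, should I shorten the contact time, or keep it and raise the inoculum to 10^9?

Uneven tarnish is the obvious worry with bronze, but new coupons prepared alike should take care of that. What gives me pause is using cell number to soften the action of a solid reservoir. That works when the cells can use up the agent. If more keeps arriving, they may go on dying in the same proportion.

The bronze is my reservoir, and probably both replaces bound ions and kills cells that touch it. At 10^9 I might get 40,000 survivors in place of 400 and feel that I had made the treatment milder, while the reduction remained at four logs.

That pattern can occur with agar-grown E. coli on copper, where the log kill changes little between 10^5 and 10^9 cfu/mL despite what binding estimates predict. The evidence is sparse and inconsistent between labs, and I have a different organism and metal, so it's a suspicion that I need to test.

I'll shorten the exposure, running a time course on fresh coupons to find three logs. At 10^7, that should leave 4,000 survivors. I'll stick to agar cultures suspended in 1/500 nutrient broth, as liquid growth toughens E. coli and might do so here. At the chosen time, I'll compare 10^5, 10^7 and 10^9 in parallel from three independent cultures, and treat density as a way to adjust counts alone only if the slope's confidence interval rules out a shift that would matter to us.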